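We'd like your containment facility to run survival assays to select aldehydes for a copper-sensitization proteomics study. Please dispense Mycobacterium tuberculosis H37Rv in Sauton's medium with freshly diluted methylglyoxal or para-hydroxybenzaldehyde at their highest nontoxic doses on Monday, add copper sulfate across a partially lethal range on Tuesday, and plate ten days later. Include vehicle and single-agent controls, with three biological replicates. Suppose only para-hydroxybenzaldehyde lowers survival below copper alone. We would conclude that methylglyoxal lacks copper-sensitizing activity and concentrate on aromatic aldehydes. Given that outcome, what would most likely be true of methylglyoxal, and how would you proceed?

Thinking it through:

A positive result with para-hydroxybenzaldehyde would show that the copper range and plating can reveal sensitization, and your single-agent controls would exclude simple aldehyde toxicity. Sauton's medium also avoids albumin, which would bind both copper and reactive aldehydes. What those controls cannot show is whether methylglyoxal was still present when the copper arrived.

The two compounds are likely to differ greatly over that day. Para-hydroxybenzaldehyde is comparatively unreactive. Methylglyoxal reacts readily with thiols and amino groups, Sauton's contains abundant asparagine, and living cells detoxify it as a routine metabolic byproduct. Fresh dilution ensures Monday's dose but says little about Tuesday's. Indeed, the highest nontoxic dose may be tolerated precisely because the cells clear it quickly.

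Could its damage outlast it? Some protein adducts would, but reversible thiol modification and temporary impairment of copper defenses could recover overnight. Ten further days of incubation would not recreate the missed overlap. A true requirement for an aromatic ring remains possible, but with one compound from each class, you could not distinguish structure from persistence.

Given your proposed outcome, I think it more likely than not that methylglyoxal can sensitize to copper and that its effect faded before the challenge. I am considerably surer that this schedule cannot establish inactivity.

I would add an arm in which fresh methylglyoxal and copper go in together on Tuesday, with its own methylglyoxal-only control, alongside your original pretreatment arms. If simultaneous addition lowers survival, keep methylglyoxal and collect the proteomics samples early after exposure. If it remains negative while para-hydroxybenzaldehyde works, prioritize the latter, without yet generalizing to aromatic aldehydes as a class.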